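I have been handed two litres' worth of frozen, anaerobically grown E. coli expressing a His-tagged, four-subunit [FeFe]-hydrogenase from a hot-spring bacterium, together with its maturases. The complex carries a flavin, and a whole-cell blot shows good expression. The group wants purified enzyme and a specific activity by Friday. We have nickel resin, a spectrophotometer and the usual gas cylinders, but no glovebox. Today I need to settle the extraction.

B-PER in a sealed bottle tempts me, but it can leave such a complex purifiable with only a few percent of the attainable activity. I will sonicate instead. Oxygen need not force my hand, since nitrogen-saturated buffers and argon over the pellet, suspension and extract can suffice.

I need 20 mL of 50 mM Tris-HCl at pH 7.5, 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN, plus lysozyme and DNase I. The evidence covers one enzyme and cannot separate detergent damage from oxidation or cofactor loss, so both DTT and FMN stay in.

I will pulse at 20% amplitude, 5 seconds on and 5 off, below 10 °C with the tip submerged, until protein release levels off. After a sealed spin at 20,000 × g for 20 minutes at 4 °C, the extract goes straight onto nickel.

I must measure hydrogen-dependent benzyl viologen reduction per milligram in both extract and eluate. Some hydrogenases reportedly fade faster without fresh dithionite, so I will also try portions with and without it, resin permitting.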